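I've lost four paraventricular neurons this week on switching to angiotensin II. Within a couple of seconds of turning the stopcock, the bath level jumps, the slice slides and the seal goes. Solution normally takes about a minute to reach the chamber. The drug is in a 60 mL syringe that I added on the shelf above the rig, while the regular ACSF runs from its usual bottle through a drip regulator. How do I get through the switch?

The raised syringe is almost certainly delivering a surge because it bypasses your drip regulator. Two seconds is far too soon for angiotensin to have arrived.

Give the syringe its own regulator, or join both lines upstream of the existing one. Collect the output from each for a minute and adjust until they match. Prime the drug line to remove air, then rehearse with ACSF in both and no cell until the bath level stays still. Check that the suction keeps up and the harp holds the slice.

If it still jumps, skip the stopcock and add angiotensin stock to a known volume in the running ACSF bottle, swapping to fresh ACSF for washout.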